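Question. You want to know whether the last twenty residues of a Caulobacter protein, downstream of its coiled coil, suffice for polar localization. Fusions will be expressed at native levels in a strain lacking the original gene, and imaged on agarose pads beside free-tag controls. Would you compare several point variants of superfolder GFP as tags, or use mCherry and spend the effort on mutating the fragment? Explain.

Model answer. The usual worry is that the fragment could ride to the pole on the native protein, but this strain has none.

More important, a tiny piece will be judged through an attachment many times its size. Such additions can cover binding surfaces or contribute new ones. A labelling enzyme on one end of the protein Tau, for example, can abolish its binding to cells, probably by masking a nearby region.

With mCherry, the suspected error runs the other way. In E. coli it appears to pair weakly despite its monomeric reputation, substituting for a deleted dimerization domain. If that happens in Caulobacter, the coiled coil would wrongly seem dispensable. Mutating the fragment could not expose this, since losing foci shows only necessity.

I would therefore compare GFP variants: a strict monomer with lysine at 206, and two dimer-promoting versions, one with alanine at 206 and one with tyrosine at 149. Linkers and expression must match, and the full-length protein should localize with the monomeric tag. Foci from the monomeric fragment fusion would mean that no added dimerizer is needed. Foci from the dimerizing fusions alone, with diffuse free tags, would mean "sufficient when dimerized".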